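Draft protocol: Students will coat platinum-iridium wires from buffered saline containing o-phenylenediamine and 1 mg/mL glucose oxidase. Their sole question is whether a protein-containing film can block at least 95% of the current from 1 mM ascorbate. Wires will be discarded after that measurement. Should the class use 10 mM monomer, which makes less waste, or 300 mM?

Comments: This judges a dual-purpose coating by its seal alone, which can conceal a shortage of trapped catalyst. Dilute monomer can indeed cut glucose sensitivity about fiftyfold, despite the higher enzyme-to-monomer ratio. Evidence from different laboratories is mixed, and a class making working sensors should check it.

Your films may well hold little active enzyme. But that matters only if the answer involves glucose current, and yours is a ratio of two ascorbate currents. Either bath should comfortably exceed 95% blocking, so take the dilute one.

1. Record each bare wire's current in 1 mM ascorbate.
2. Rinse, and coat from 10 mM monomer with the enzyme, at +0.7 V versus calomel for 15 minutes.
3. Rinse and repeat the measurement.
4. Divide coated by bare current, and pass values of 5% or less.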